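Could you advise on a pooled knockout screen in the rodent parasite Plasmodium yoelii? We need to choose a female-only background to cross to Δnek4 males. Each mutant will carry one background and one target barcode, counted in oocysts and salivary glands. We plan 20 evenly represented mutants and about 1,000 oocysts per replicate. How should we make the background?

Most people would worry about the midgut bottleneck, but roughly 50 oocysts per mutant makes chance disappearance unlikely. My concern is that you need a deletion to abolish one process and spare all later ones, although processes often share components. Disabling a protein's export signal, for example, can also prevent sugar attachment nearby, possibly by impairing enzyme recognition.

Your sterility mutation might similarly harm later development, with your targets taking the blame. In P. berghei crosses to Δnek4, the Δmap2 barcode is a steady 50% in blood but lower and erratic in oocysts and sporozoites, perhaps from defective sporozoite development. For P. yoelii, that is only grounds for suspicion.

Try Δhap2 first, since it suits P. berghei. Pilot it through to glands, calculating background/(background + target) reads for each stage and replicate. The share should remain near 50%. If it falls, or scatters much more than in blood, choose another background.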